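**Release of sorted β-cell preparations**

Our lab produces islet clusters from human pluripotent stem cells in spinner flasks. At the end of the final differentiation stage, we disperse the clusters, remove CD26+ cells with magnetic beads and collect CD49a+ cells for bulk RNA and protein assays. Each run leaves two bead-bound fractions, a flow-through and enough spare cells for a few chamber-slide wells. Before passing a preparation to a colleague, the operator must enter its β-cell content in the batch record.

The customary check pairs insulin with NKX6.1, glucagon or SLC18A1, but none of these pairs identifies δ cells. Although expected in the flow-through, δ cells can end up in the CD49a+ fraction and may account for much of its insulin-negative population. The evidence across laboratories is mixed, so establish the amount for each run.

1. **Stain for insulin and somatostatin, with DAPI.** This choice matters most, because it separates δ cells from other insulin-negative cells. C-peptide can replace insulin. Keep the plating sparse, since overlapping cells can appear to contain both hormones.
2. **Place several hundred cells in four categories.** Record insulin-only, somatostatin-only, double-positive and double-negative cells. This distinguishes true δ carryover from polyhormonal cells.
3. **Use all nuclei as the denominator.** Omitting unstained cells inflates purity. Enter the insulin-only fraction as estimated β content and the somatostatin-only fraction as δ content. For fraction p among n nuclei, record 1.96 × √(p(1−p)/n) as the 95% counting margin.
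4. **Run INS, GCG and SST qPCR on all three fractions.** This traces where each population went. An SST maximum in the CD49a+ material points to co-purification, which INS alone cannot reveal.
5. **Follow up a large double-negative group or persistent GCG.** Stain another well for SLC18A1 and glucagon, because enterochromaffin and α cells may also remain.
6. **Tell the recipient about substantial carryover.** Mark the tube "β-enriched with δ cells." Unequal δ content between conditions can masquerade as altered expression of genes such as SST and HHEX, so recipients should compare it and, with sufficient replicates, model it as a covariate.
7. **Verify the source of any gene central to a conclusion.** Stain its product together with each of the two hormones, because a lysate cannot show which cell made it. Little or no δ-cell signal weighs against a δ origin.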